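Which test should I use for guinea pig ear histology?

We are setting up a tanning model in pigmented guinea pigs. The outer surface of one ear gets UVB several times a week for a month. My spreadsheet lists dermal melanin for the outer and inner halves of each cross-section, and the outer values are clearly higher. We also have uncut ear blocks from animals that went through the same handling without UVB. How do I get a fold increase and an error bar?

The natural first move is a paired test of outer against inner, but that establishes only that the halves differ. In C57BL/6J mice, repeated UVB on one surface can lower dermal melanin beneath the other, leaving the combined amount about normal. The evidence is narrow and may not extend to guinea pigs, so cut those spare blocks and find out.

Stain and threshold sections from both groups together. Record melanin-positive area per millimeter of ear length, which can be added across halves and is not diluted by thickening. Average within animals, then calculate group means: E and S for the treated outer and inner dermis, and E0 and S0 for their unirradiated counterparts.

Your fold increase is E/E0. Beside it, report S/S0 and (E + S)/(E0 + S0), bootstrapping whole animals for confidence intervals.

Look at S/S0 first. If the inner half had lost a third of its pigment, even a baseline-adjusted outer-to-inner ratio would be 1.5 times too large. The dermis as a whole has demonstrably gained melanin only if the combined value goes up.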